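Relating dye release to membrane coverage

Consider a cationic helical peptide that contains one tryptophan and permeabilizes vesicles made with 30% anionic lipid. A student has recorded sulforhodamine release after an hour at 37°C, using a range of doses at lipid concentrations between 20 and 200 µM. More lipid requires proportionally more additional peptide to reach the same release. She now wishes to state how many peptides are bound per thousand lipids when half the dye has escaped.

Measure the free peptide by decomposing its tryptophan spectrum, and obtain the bound amount by subtraction. The alternative, equi-activity analysis, infers binding from doses that cause equal release. Even a convincing linear fit gives only apparent coverage, and its partition coefficient may be several times the spectroscopic one. The generality of this difference is uncertain, and comparing both values tests it for a given peptide.

Reproduce the leakage incubations with dye-free vesicles. Record emission from stirred samples excited at 280 nm, and correct each with a vesicle blank. Fit a buffer-only peptide reference with one log-normal band, then fit each sample with two. The free band retains the reference position and width, while all parameters of the blue-shifted bound band vary.

The free concentration F is the reference concentration scaled by the free band's amplitude relative to the reference. For total peptide P and lipid L, coverage is x = (P − F)/L, or 1000x per thousand lipids. The partition coefficient is xW/F, where W is 55.3 M. Because it may depend non-monotonically on both P and L, interpolate between measured conditions.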